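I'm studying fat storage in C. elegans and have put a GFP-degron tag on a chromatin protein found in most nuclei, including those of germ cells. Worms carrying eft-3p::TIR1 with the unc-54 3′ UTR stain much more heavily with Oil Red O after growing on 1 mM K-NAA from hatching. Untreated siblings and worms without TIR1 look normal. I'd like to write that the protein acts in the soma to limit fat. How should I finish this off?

Leave the site of action open for now. Although designed for the soma, this driver can strongly deplete germline protein, which could explain your phenotype despite clean controls. Evidence is limited and varies between labs, so check your strain. Measure germ cell GFP at your dose, duration and stage, subtract background from untagged worms, and compare with tagged worms lacking TIR1. Then compare germline depletion (sun-1p::TIR1) with single-tissue depletion, starting with intestine (ges-1p::TIR1), imaging germ cells in each. Claim somatic action if somatic depletion raises fat while germline protein is measurably preserved.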